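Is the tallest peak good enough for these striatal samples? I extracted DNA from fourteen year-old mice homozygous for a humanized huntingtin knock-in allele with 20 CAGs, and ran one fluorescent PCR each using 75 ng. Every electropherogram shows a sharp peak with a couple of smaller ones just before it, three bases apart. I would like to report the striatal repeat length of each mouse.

Yes, use the tallest peak. Separate PCRs for every mouse matter when a long tract, around 100 repeats or more, has expanded into many lengths, because minor peaks can then shift between reactions. Your allele has 20 CAGs and is essentially stable, even in aged striatum. Whichever templates amplify, they carry the same length, and the small preceding peaks are ordinary stutter. Check the size standard and blank, subtract the flanking length from the main fragment, divide by three, and calibrate against a known allele. One clean reaction per mouse is enough.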